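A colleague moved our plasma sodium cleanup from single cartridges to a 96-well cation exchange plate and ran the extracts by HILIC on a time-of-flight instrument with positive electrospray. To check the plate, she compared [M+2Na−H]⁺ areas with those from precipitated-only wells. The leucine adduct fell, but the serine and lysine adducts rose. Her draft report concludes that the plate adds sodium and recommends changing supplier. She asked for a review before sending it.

Rejecting the plate on these numbers could discard a cleanup that works. An adduct's area reflects recovery, ionization efficiency and adduct fraction multiplied together, so it does not measure sodium. Removing over 90% of the sodium can enlarge the adducts of polar amino acids that elute after it, probably because suppression eases while enough sodium remains to bind. Early, less polar leucine is expected to fall. Neither the plate format nor the analyser changes this competition in the source.

She should extract the sodium formate cluster at m/z 226.95 from both sets of files, check whether it fell, and confirm that serine and lysine follow it. She should then compare their absolute protonated areas. A much weaker cluster with stronger protonated signals would support successful desalting.

Because the explanation remains unproven, she should also infuse labelled analytes after the column and plot 100 × (extract signal / solvent blank signal) − 100 for both preparations. Less negative values after cleanup would indicate relieved suppression. An extraction blank will show whether the plate itself contributes sodium.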